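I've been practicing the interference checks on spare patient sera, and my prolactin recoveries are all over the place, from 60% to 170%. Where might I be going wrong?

Assuming these are PEG recoveries, my best bet is inconsistent pipetting or mixing, because 25% PEG is viscous. The 60% could be normal, since PEG brings down some monomeric prolactin too, but 170% is an artifact. Bring the PEG to room temperature, reverse pipette 200 µL into 200 µL of serum, vortex well and wait 10 minutes. Spin at about 10,000 g for 5 minutes and transfer the clear supernatant without touching the pellet.

Next, check the comparison. Spare sera often have low prolactin, where small errors become large percentages, and the original result may predate storage. Choose samples above about 20 µg/L and rerun them alongside the treated aliquots. Double the PEG result when comparing with neat serum, but not when comparing with serum diluted equally in buffer. Doubling by mistake turns 85% into 170%.

PEG itself can also inflate results on some analyzers, including Access, though that should give a fairly consistent bias.

To separate these, prepare five PEG tubes and two PBS dilutions from one pool and run them together. A CV above about 10% among the PEG tubes points to technique. PBS results far from half the neat value suggest a dilution problem. Tight but high recoveries suggest PEG bias, so make fresh PEG and, if it persists, use post-PEG reference intervals for your analyzer.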